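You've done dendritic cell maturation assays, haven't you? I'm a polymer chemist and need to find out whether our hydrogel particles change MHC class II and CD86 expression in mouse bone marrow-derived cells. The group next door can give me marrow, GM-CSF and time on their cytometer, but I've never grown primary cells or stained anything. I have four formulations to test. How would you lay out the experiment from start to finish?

I haven't worked at a bench, but this is a well-established assay. Allow ten days to grow the cells, expose them to particles overnight and stain them. Ask your neighbours to supervise your sterile technique and first cytometer run, ideally a practice with controls only.

On day 0, seed 2 million marrow cells per 10 cm non-treated Petri dish in 10 mL RPMI with 10% heat-inactivated fetal bovine serum, glutamine, antibiotics, 50 µM 2-mercaptoethanol and 20 ng/mL GM-CSF. Keep four dishes at 37°C in 5% carbon dioxide. Add 10 mL of the same medium on day 3 and replace half on day 6. Collect the loose cells on day 8, gently, because rough handling matures them.

Plate 200,000 cells per well in a 96-well round-bottomed plate. Test each formulation in triplicate at 10, 50 and 250 µg/mL for 18 to 24 hours, alongside vehicle and 100 ng/mL lipopolysaccharide (LPS) as the positive control. Include particles plus LPS to detect suppression. Prepare particles aseptically in endotoxin-free water and test each batch for endotoxin, the classic false positive, which survives autoclaving.

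Wash the cells in PBS, spinning at 300 to 400 g for five minutes, and apply a fixable viability dye. Wash, block with anti-CD16/32 for ten minutes, then add titrated antibodies to CD11c, MHC class II and CD86 for 30 minutes on ice in the dark. Wash twice in PBS with 2% serum and filter. Bring unstained, single-colour and fluorescence-minus-one controls, plus particles alone and unstained particle-treated cells, since hydrogels can fluoresce or bind dyes.

Collect at least 10,000 live, single CD11c-positive cells. Report each marker's median fluorescence, the percentage high for both, and viability. LPS should clearly raise both markers. If untreated cells are already mostly high, suspect handling or contaminated reagents. Repeat with marrow from at least three mice, treating each mouse as one replicate, and freeze the supernatants for cytokine measurements later.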